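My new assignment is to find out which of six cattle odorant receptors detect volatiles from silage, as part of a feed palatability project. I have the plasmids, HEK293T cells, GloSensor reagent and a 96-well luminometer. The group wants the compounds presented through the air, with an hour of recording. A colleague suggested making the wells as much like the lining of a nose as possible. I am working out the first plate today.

Vapor responses from these reporter cells shrink when the medium is made shallow, even though the odorant has less distance to travel. Imitating a nasal film would therefore cost me signal, perhaps two thirds of it at 20 µL. Drying, osmotic stress and loss of substrate are all candidates, and the cause is unsettled.

I will load for two hours at 37 °C in CO2-independent medium with 4% GloSensor reagent. Above all, every well will then hold 50 µL. I will lodge a 7 mm cotton ball above the liquid, equilibrate in the reader for 20 minutes, add 150 µL of 100 µM aqueous odorant to the cotton, and read every five seconds. Forskolin on control cotton will reveal drips, since it cannot travel as vapor.

The evidence is narrow, so once a receptor responds I will vary the volume in 10 µL increments, going past 50 µL if the cotton stays clear. I will subtract equal-volume unstimulated wells at each time point, scale to the 50 µL peak, and compare at least three independent runs.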